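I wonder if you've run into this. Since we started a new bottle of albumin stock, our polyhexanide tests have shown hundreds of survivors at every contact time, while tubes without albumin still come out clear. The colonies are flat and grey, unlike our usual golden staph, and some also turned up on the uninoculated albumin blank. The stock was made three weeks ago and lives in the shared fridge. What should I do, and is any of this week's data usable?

Your albumin stock is almost certainly contaminated, given the growth on the uninoculated blank. Take it out of use, warn anyone sharing it, and confirm by plating 100 µL alongside your diluent and neutraliser.

Make fresh stock, pass it through a 0.2 µm filter and freeze it in single-use aliquots. Plate one for sterility, incubating at both room temperature and 37°C for two or three days, since fridge contaminants may grow poorly when warm.

This week's albumin-free results are usable if their controls passed. Repeat everything that used this bottle, including any earlier runs. Counting only golden colonies won't rescue those tests, because the contaminant may have bound polyhexanide or masked surviving staph. If some golden survivors appear with clean stock, that is probably real protein interference.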